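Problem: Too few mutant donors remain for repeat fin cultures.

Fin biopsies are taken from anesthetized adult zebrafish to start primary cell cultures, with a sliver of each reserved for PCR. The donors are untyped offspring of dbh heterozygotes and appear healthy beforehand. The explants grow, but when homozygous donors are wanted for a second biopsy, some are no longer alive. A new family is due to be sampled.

Likely cause: Check the anesthetic record. Tricaine at the usual 0.16 mg/ml is often lethal to adult dbh homozygotes. Their more numerous siblings recover, which makes the bath seem harmless. Homozygotes normally reach adulthood, so do not assume that they are simply inviable.

Remedy: Sample all untyped donors at 0.08 mg/ml, which homozygotes survive, and do so from the start of the session. Dilute 20 ml of buffered 4 mg/ml stock to one liter with system water. Biopsy each donor separately, once it is off balance and unresponsive to a gentle pinch but still ventilating regularly. Accept a longer wait without adding drug, and seek veterinary advice for donors that remain reactive. Transfer to fresh water at once and monitor through the next morning.

Confirmation: Match death dates and genotypes to biopsy dates. Check breeding records too, because homozygotes sometimes die during or following mating.

Scope: The evidence is one laboratory's routine observation. It sets no dose for other species, mutants or anesthetics. Confirmed wild-type donors can have the normal bath.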